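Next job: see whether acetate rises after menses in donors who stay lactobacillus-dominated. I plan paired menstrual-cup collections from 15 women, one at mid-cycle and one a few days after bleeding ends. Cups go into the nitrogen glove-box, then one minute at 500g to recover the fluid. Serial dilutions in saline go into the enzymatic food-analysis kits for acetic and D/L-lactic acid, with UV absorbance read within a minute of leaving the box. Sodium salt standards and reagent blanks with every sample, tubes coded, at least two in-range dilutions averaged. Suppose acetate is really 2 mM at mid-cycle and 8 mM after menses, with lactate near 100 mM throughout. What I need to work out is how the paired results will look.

My standards are clean salts, whereas my samples contain mucus, protein and cells, and reagent blanks won't cancel those. Pairing won't necessarily cancel them either, since residual blood would mainly affect the post-menses samples. Still, each cuvette's reading before the starting enzyme removes steady colour and turbidity, and dilution in both saline and assay buffer weakens inhibitors and neutralises the acidity. To erase a fourfold rise, I would have to lose three quarters of the post-menses signal. That is unlikely, and inhibition on that scale should show as disagreement between dilutions.

Could the lactate itself interfere? It exceeds acetate fiftyfold at mid-cycle, but the acetate-activating enzyme discriminates well against it. Endogenous lactate dehydrogenase could cause some NADH drift, though mimicking a 6 mM difference would need substantial activity, which I would see before starting the reaction. Similar lactate at both visits also limits any differential effect.

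I expect most pairs to rise clearly, from about 2 to about 8 mM acetate, with scatter between donors, while summed D- and L-lactate stays near 100 mM. I'll need only modest dilutions for acetate and roughly a hundredfold for lactate, depending on the kit ranges. The plan should recover the real rise.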